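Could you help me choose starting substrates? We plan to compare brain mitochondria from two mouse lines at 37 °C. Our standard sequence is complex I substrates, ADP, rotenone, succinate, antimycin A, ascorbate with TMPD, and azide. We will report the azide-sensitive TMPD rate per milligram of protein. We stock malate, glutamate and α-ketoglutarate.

Your additions all share one chamber, so whatever the early reactions make is still around for the later ones. Leftover products can slow a later step, but that only misleads you if your measurement depends on that step.

Here the vulnerable step is succinate oxidation. In brain mitochondria it runs much more slowly after α-ketoglutarate and malate than after glutamate and malate, despite rotenone, probably because oxaloacetate inhibits complex II. Anyone comparing succinate rates should therefore use glutamate.

Your number, however, comes after antimycin has blocked complex III. TMPD feeds electrons to cytochrome c, downstream of that block, so an inhibited complex II cannot limit it. Use whichever substrate pair your lab normally uses, the same for both lines. Record the TMPD plateau, subtract the rate remaining after azide, and divide by protein.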